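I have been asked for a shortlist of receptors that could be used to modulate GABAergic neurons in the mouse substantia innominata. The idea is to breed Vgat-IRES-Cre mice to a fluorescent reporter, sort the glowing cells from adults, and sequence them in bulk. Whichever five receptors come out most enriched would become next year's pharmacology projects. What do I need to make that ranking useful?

Ordinarily I would sort from the cross, but it can label most cholinergic neurons here, putting their receptors on my shortlist. Adult Cre-dependent AAV largely avoids them. For a cholinergic list, a ChAT-Cre cross would usually serve as well as virus.

This Vgat warning rests on a single reporter in two areas, and labs' results vary, so I'll stain some of our injected mice for ChAT. I expect very little overlap, and on seeing that I'll sort virus-labeled cells and rank the receptors from those.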